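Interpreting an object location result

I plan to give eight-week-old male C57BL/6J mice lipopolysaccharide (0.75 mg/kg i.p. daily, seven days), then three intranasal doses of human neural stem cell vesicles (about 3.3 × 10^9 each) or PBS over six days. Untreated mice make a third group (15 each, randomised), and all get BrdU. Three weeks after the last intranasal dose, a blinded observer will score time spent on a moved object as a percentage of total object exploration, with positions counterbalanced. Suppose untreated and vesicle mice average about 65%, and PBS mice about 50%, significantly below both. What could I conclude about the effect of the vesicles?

Mice that remember a layout favour the moved object, so 50% is chance and 65% indicates location memory. Could sluggishness after lipopolysaccharide explain the PBS score? Acute sickness resolves within days, and you test nearly four weeks after the last injection. The score is also a proportion, so moving less would reduce time at both objects without erasing the preference, unless the mice barely explored, which your recorded times would show.

You could conclude that the vesicles improved object location memory after lipopolysaccharide, to about the untreated level. Randomisation, blinding and counterbalancing support that reading. Whether neurogenesis or reduced inflammation is responsible is a separate question.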